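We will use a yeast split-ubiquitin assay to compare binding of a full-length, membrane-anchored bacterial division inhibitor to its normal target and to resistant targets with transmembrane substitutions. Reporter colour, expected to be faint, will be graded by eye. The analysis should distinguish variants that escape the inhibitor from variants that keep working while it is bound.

Matching colour will not establish retained binding. Full-length bacterial two-hybrid colour misses weakened YneA–FtsW association, possibly through limited sensitivity, and our reporter might too. We will first image tagged inhibitor and a division marker in identically induced wild-type and resistant bacteria, checking fusion integrity and abundance by blot. If a stable inhibitor segment localizes alone, we will retest it against each target beside full-length and negative controls. Variants losing recruitment and segment binding will be classed as recruitment-defective, while those retaining recruitment will proceed to activation and tolerance assays.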